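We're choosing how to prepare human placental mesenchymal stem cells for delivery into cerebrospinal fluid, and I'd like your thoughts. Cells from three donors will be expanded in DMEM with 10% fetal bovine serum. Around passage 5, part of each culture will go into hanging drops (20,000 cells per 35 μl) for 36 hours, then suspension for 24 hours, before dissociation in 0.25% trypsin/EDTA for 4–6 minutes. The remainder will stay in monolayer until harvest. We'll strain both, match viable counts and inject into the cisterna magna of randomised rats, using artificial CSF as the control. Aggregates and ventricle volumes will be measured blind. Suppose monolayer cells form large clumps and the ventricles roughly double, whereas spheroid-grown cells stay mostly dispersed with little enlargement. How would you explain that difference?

I picture a monolayer cell first. It has spent days spread on stiff plastic, growing large and building adhesions to a fibronectin-rich matrix. Suddenly it is detached and crowded into a tube, then a syringe, where its neighbours are the nearest things to grip. Straining removes existing clumps but cannot stop new ones forming, either during the wait or in the cisterna magna.

The spheroid cell has spent 60 hours rounding up, shrinking and remodelling its cytoskeleton and adhesion machinery. Could it have stopped being a mesenchymal stem cell? That would require a lasting change of lineage, which is unlikely in so short a time without induction. Marker levels and secretion can shift, but these cells generally resume their usual behaviour on replating. That reversal takes hours to days, so they should still be in their spheroid-conditioned state when injected.

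I also wonder whether trypsin simply shaves off their adhesion proteins or leaves them dying. Monolayer cells are normally harvested enzymatically too, and four to six minutes is an ordinary exposure, with the spheroid interior partly sheltered. With viable counts matched, I doubt damage explains much, provided harvest treatment and waiting times are comparable.

I would therefore read this as a real effect of preparation. Large, adhesive monolayer cells aggregate and obstruct the fourth ventricular outlets or nearby subarachnoid pathways, causing hydrocephalus. Smaller, less aggregation-prone spheroid-derived cells stay dispersed and let fluid pass. I would choose the spheroid preparation for delivery, although these measurements don't separate the contributions of size and adhesion.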